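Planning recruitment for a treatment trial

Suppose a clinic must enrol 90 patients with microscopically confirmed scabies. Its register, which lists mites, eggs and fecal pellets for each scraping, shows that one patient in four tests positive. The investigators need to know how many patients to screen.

Screening 360 may be more than is needed. Scrapings often contain only severed mite parts or hatched shells, so a three-item register can miss up to roughly a third of confirmable cases. That fraction is poorly established and must be measured locally. Run a pilot with trained readers, adding separate categories for mite fragments (legs, mouthparts, body pieces) and eggshell fragments (split shells, halves, and slivers or scraps checked by a second reader). Calculate p, the proportion with any of the five findings. Plan to screen 90/p patients, using the same definition for eligibility.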